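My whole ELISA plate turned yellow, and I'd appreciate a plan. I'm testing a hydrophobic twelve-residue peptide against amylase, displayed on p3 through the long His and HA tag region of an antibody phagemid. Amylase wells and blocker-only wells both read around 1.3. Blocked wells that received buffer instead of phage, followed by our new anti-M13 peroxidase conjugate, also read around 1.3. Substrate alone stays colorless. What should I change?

Start with the detection step. A long tagged linker becomes suspect when phage carrying a hydrophobic peptide binds blocked wells while controls stay clean, and that calls for retesting on three alanines. Your full background appears without any phage, so the displayed fusion cannot be producing it.

Keep the construct. Titrate the new conjugate on phage-free wells using fresh blocker and thorough washes with 0.05% Tween 20. Try another blocker or conjugate lot if necessary. Once those blanks are low, repeat the amylase assay with blocker-only wells and peptide-free phage.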